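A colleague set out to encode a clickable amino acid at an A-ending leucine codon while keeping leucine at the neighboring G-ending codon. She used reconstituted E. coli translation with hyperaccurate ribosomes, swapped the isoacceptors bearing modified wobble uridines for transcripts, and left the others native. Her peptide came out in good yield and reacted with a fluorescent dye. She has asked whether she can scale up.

Dye labeling does not exclude leucine at the intended site. Her native tRNAs can outcompete the weaker transcript despite a mismatch, because hyperaccurate ribosomes reject third-position G:A but still allow C:A, with the anticodon base given first. She should keep those ribosomes and even the contest by using transcripts for all competing isoacceptors. Evidence on mixed sets is sparse, so before scaling up she should compete equal amounts of tRNAs carrying different leucine isotopologues, calculate each one's fraction of the overlap-corrected signal at each codon, and then confirm the clickable product's mass.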